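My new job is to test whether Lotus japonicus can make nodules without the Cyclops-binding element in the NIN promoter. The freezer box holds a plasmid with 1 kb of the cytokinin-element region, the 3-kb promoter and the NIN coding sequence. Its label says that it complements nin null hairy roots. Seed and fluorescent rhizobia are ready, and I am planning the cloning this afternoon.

Some complementation is not enough here. This enhancer barely supports nodulation, so mutating the element could erase nodules that a longer fragment would sustain.

I will rebuild with about 5 kb, comprising the 472-bp core, roughly 2.4 kb upstream and 2.2 kb downstream. Once the fractions of transgenic root systems with threads and with infected nodules each approach wild type, I will introduce the mutation. I expect to lose root hair threads but keep nodules, so I must count uninfected ones too. Claims about the native locus will need an endogenous edit.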